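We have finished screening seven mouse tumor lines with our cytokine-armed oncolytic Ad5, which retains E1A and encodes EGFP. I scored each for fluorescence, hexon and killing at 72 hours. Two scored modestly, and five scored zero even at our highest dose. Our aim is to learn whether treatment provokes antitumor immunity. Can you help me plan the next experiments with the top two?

A mouse line can score zero on all three of those assays and still be infected. The virus may stop after expressing early genes, yet the cells can display more MHC I and CD80, and their tumors can respond. All seven therefore remain candidates.

First, let E1A make the cut. Blot at 24 and 48 hours across 0, 10, 100 and 1,000 PFU per cell, including permissive human cells and an immediately washed carryover control. Retain every line with new E1A. Reject only those negative at 1,000 in a run whose positive control works.

Next, measure MHC I and CD80 on all live cells at about 100 PFU per cell. Divide treated by mock median fluorescence, subtracting background from each, in three independent experiments.

Use your existing scores, plus a cytokine assay, to assign roles. Testing the payload requires a line that actually makes it.

Finally, test efficacy in immunocompetent animals against vehicle, UV-inactivated and unarmed controls. The supporting evidence covers just one line and backbone, so E1A cannot promise a response.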